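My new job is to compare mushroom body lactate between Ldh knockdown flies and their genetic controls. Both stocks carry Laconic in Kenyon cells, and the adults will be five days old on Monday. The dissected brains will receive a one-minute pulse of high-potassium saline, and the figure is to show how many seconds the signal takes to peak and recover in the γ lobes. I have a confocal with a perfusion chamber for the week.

Do these brains have to be alive under the objective? If I only wanted resting differences between genotypes, they would not. Laconic can still report those after PBS dissection and 30 to 45 minutes in ice-cold 4% paraformaldehyde, and insisting on live recordings would needlessly complicate collection at one circadian time. But this figure needs the time to peak and recovery after a pulse. A fixed brain supplies a single moment, so ordinary live imaging is the right choice.

My plan is as follows.

1. I will dissect each brain in physiological saline just before recording, alternating genotypes within the same daily window.
2. I will secure it in the chamber, start perfusion at constant temperature, and allow the same settling period each time.
3. I will excite at 458 nm and collect mTFP and Venus emission together about every two seconds, using the lowest power that gives a clean signal.
4. I will record a few minutes of baseline, apply the pulse, and continue through washout until the trace settles. I also need to measure the tubing delay so that time zero marks the arrival of potassium.
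5. I will finish with a lactate application to confirm that the sensor responds. Separate brains will receive a switch between two ordinary saline reservoirs to reveal bleaching or movement artifacts.
6. After correcting motion and background, I will calculate R = Venus/mTFP in the γ lobes for every frame. With R0 as the baseline mean, I will plot (R0 − R)/R0, so that rising lactate points upward.
7. I will extract one time to peak and one half-recovery time per responding brain, then compare genotypes using brains as the replicates.

These traces reflect the balance of production, consumption and transport, so a slower rise will not by itself identify which process changed.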